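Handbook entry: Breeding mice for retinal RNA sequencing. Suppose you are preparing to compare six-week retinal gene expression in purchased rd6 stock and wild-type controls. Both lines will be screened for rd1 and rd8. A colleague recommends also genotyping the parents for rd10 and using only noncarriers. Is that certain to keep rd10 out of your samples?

Yes. Two noncarriers have no rd10 to transmit.

1. Sanger sequence Pde6b exon 13 in every parent, reading c.1678C>T on the coding strand. Purchased rd6 stock can carry this change, which the exon 7 rd1 assay misses.
2. Judge parents by genotype, because OCT at four and six weeks detects homozygotes but not carriers.
3. Exclude C/T and T/T breeders. Homozygous pups lack an outer nuclear layer by six weeks, which would exaggerate expression differences attributed to MFRP.
4. Collect retinas only from litters with two C/C parents.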